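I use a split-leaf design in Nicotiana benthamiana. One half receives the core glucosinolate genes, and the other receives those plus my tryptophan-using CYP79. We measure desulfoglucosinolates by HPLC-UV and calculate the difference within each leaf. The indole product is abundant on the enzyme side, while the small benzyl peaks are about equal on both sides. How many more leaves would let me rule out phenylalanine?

No number of leaves will settle it. Pairing removes variation between leaves, but an active CYP79 can suppress host background in its own half, so that benzyl peak could be entirely your enzyme's work.

Add halves expressing CYP79D2, which does not use phenylalanine, at matching doses. Present all three treatments without subtraction, with detection limits, as results for this core pathway. Evidence for suppression is limited, so see whether CYP79D2 removes the peak. If it does at comparable activity, suspect weak phenylalanine use and confirm it with a microsomal oxime assay.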